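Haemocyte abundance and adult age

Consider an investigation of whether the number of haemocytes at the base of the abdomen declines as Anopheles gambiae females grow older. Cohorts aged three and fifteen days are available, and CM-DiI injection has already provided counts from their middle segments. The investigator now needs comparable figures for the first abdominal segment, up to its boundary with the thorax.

The customary preparation, a dissected dorsal body wall, underestimates cell numbers at this site. Cutting injures the adjoining flight muscles, whose fibres then incorporate CM-DiI and outshine nearby haemocytes. The mosquito must therefore remain whole during counting.

1. Inject about 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS at a small puncture remote from the first segment.
2. Hold the living female at 27°C for 20 minutes, and then cold-anaesthetise her.
3. Position her back upwards, spreading the wings and avoiding pressure on the thorax.
4. Without delay, count labelled cells through the dorsal cuticle within the segment's borders, verifying any visible nuclei.

Any anatomical dissection comes afterwards. Recounting at that stage gives each animal's loss as the intact count minus the dissected count, and allows inspection for freshly labelled muscle.

Viewing through cuticle can miss deep cells and those beneath pigment. Since pigmentation and autofluorescence may change with age, assess visibility in both cohorts and prepare them identically before attributing a difference to ageing.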